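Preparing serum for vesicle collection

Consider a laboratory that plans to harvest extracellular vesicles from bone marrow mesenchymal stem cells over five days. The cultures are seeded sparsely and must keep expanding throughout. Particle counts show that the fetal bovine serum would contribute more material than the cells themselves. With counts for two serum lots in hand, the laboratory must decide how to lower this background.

Most workers first reach for a 100 kDa ultrafilter, because it removes nearly all particles. Unfortunately, most protein stays behind too, growth factors included. Proliferation may then slow at either 5% or 10% serum without any fall in viability.

Precipitation with polyethylene glycol (PEG) is a better starting point, giving comparable clearance while sparing about half the protein. Combine four volumes of serum with one of sterile 50% w/v PEG 6000. After overnight incubation at 4°C, centrifuge at 1,500 × g for 30 minutes. Sterile-filter the supernatant and supplement medium at 5%, equivalent to 4% original serum.

Judge each lot by percentage of particles removed divided by percentage of protein lost, allowing for dilution. Among adequately depleted preparations, higher is better. Because the procedure is not established across stem cell types, confirm five-day proliferation against untreated serum.

The influence of residual PEG on vesicles remains unknown. Where it is unacceptable, ultracentrifuge serum diluted to 25% for 18 hours at 120,000 × g, accepting more bovine particles.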